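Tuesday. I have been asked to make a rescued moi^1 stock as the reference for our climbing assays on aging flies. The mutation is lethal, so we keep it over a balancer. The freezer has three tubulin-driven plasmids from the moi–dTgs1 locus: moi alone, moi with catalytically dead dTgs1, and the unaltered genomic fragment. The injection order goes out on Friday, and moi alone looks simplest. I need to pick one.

Both proteins come from one message, though, and I should expect moi^1 to leave only about half the usual dTgs1. Adding moi alone would keep the flies alive with that shortage, and a sluggish reference could conceal real impairment. Dead dTgs1 cannot replace the missing activity. I will send the unaltered fragment.

I will confirm recovery on replicate larval blots, dividing dTgs1 by the loading control and then by the wild-type ratio. Normal climbing is not established for this rescue, so I will also test it against background-matched wild type.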